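"The nerves have not shrunk, so they are fine" is the wrong verdict on many ageing, poorly flying fruit fly mutants. The standard stain outlines nerve membrane, which remains even as the synapses along it lose their proteins.

"The colony clears milk, so it can feed itself" is equally unsafe. Some Pseudomonas mutants secrete the enzyme that clears milk agar but depend on neighbours for another needed for growth. Each observation is accurate, but stops short of the thing claimed.

**Exercise**

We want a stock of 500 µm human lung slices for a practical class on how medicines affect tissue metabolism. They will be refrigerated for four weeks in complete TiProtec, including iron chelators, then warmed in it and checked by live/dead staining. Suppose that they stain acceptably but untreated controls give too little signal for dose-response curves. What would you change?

**Solution**

The quality check stops short here too. An early requirement can be met while a later one fails, so the usable material is overcounted. Intact cells match the nerve outline and the cleared agar, while metabolism matches the synapses and growth. We could wrongly conclude that storage had worked and the class assay was insensitive.

Finding the responsible ingredient takes specific knowledge. In these slices, the chelators cost no activity at two weeks, but leave only a fifth as much as chelator-free storage at four, with similar staining.

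Prepare the next stock without deferoxamine or LK 614. Before the class depends on it, compare both versions within donors at day 28, using Alamar Blue after three hours at 37 °C. Plan the practical around roughly half of fresh activity.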